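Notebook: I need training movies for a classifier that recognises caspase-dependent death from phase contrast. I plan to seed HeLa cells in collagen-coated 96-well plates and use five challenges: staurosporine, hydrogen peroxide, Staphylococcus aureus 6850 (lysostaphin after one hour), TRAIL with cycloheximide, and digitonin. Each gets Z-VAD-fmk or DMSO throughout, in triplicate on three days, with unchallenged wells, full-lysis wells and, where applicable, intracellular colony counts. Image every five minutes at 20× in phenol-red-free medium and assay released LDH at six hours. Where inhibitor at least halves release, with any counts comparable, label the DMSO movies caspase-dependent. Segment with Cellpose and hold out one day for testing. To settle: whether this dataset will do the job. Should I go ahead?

The classifier can only be as good as its labels, so the question is whether reduced LDH release with Z-VAD-fmk reliably means caspase dependence. Caspase inhibition can divert cells into necroptosis, but HeLa cells generally lack RIPK3, so that is unlikely here. Collagen, illumination and solvent are shared between arms. Lysostaphin could release bacterial LDH, but that background should be similar in both and is probably small.

The inhibitor's other targets matter more. Its fluoromethyl ketone also reacts with papain-like cysteine proteases, including cathepsins. Intracellular S. aureus 6850 can kill epithelial cells with help from staphopain A, a protease with a similar fold. I cannot be sure that your dose inhibits staphopain, but blocking either it or host cathepsins could preserve cells independently of caspases. Comparable colony counts would not exclude this, because bacteria can replicate normally while killing less effectively. A whole challenge could then be mislabelled, and the held-out day would reward the same error.

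Timing could cause the opposite mistake. Apoptotic cells shrink and bleb well before their membranes leak. At six hours, staurosporine and TRAIL wells may contain many apoptotic cells yet release too little LDH for a halving to be measurable. Your clearest positives could therefore miss the label, while digitonin should behave as a sound negative.

I would go ahead with two changes. First, require protection to be reproduced by genetic caspase removal, such as caspase-3/7 double knockout, before assigning positive labels, especially for infection. Second, use a pilot time course to set each challenge's LDH endpoint where release in DMSO clearly exceeds background, and film until then. I am fairly confident that six hours risks missing real positives. Off-target protection is less certain, but your present controls would not reveal it.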